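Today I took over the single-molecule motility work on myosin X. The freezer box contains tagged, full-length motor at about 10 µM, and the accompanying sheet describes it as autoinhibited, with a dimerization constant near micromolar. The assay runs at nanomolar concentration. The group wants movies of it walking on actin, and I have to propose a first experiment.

I will image this protein as it is, without cargo. The essential thing is to ready each chamber first, then dilute from the concentrated stock and load straight away.

Equilibrium arithmetic predicts almost nothing but monomers, yet pairs formed in the stock may outlast loading. An off-rate I have merely guessed cannot exclude that, and autoinhibition can leave enough molecules active to film.

Since the survival of those pairs is inferred rather than measured, I will also test whether an older dilution yields fewer runs.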